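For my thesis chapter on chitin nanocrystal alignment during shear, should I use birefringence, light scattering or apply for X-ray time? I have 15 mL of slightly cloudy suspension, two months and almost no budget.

Use birefringence. Chitin nanocrystals give a strong signal when aligned, and it tolerates slight cloudiness.

Put a glass shear cell between crossed polarizers at 45 degrees to the flow, with a red LED and a fixed-exposure camera. A 0.5 mm gap typically takes under 1 mL. Run 0.1 to 100 per second on three loadings, recording crossed and parallel intensities to calculate retardance, plus a water blank. If brightness cycles with rate, narrow the gap, because retardance has probably passed half a wavelength.

- Light scattering is better for tactoids or domains, since individual rods are too small to resolve at low angles.
- X-rays give the orientation distribution directly, but proposals rarely deliver within two months. Save 5 mL in case a local instrument becomes available.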